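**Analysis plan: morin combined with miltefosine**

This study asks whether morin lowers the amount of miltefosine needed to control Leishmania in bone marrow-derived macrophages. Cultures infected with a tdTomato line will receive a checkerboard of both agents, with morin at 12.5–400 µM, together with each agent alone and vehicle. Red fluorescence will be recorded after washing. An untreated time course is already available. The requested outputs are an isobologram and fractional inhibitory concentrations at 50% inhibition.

Morin is a flavonol aglycone, and much of its planned range lies at or above the tens of micromolar where such compounds can add red background to macrophages. This background can withstand washing and blank subtraction. It would understate inhibition for morin alone and for the mixtures, distorting the interaction estimate in either direction. Amastigote counts will therefore supply all IC50s used in that estimate.

**Primary measurement.** Chamber slides will be infected and treated alongside the plates, covering vehicle, both single agents, and fixed-ratio series from the checkerboard. Exposure will last 48 hours, provided the untreated time course shows no decline by then. After fixation and Diff-Quik staining, 200–500 macrophages per culture will be examined under oil immersion.

**Potency.** We will multiply percent infected by mean amastigotes per infected macrophage to obtain an index. Inhibition, defined as 100 × (1 − treated index/vehicle index), will be fitted by nonlinear regression.

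**Interaction.** Each agent's fractional inhibitory concentration will be its concentration in a mixture giving 50% inhibition divided by its IC50 alone. We will plot the paired fractions as the isobologram and report their sum. If morin alone never reaches 50%, we will report the shift in miltefosine IC50 instead.

**Secondary measurement.** Interference thresholds are poorly established, so every treatment will also be applied to uninfected macrophages, which will be washed and read. Conditions will be flagged if background exceeds vehicle variation or infected-well signal increases with morin dose. Unflagged, background-corrected readings will be converted using 100 × (1 − treated signal/vehicle signal) and fitted only where they bracket 50%. Flagged readings corrected with matched cell blanks will require confirmation by counts.

**Checks.** The two readouts must agree for miltefosine alone, although this says nothing about morin's interference. Host toxicity will be measured over the same exposure for single agents and mixtures. Where CC50/IC50 is about 1 or less, any apparent benefit will be reported as possibly due to macrophage damage.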